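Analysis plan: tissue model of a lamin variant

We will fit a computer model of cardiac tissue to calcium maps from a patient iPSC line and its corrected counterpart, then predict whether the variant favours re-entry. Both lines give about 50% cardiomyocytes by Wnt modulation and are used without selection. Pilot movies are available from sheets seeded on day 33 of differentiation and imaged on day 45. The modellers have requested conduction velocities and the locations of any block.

The pilot movies will not be used for fitting. Unpurified cardiomyocytes dissociated after roughly day 20 can reassemble into poorly connected clusters, even with ample recovery. The model would attribute the resulting slowing and block to the cells' genotype and could predict spurious re-entry.

We will generate new inputs by replating both lines on day 15, once beating is coordinated, and leaving them on that Matrigel substrate until day 45. This preserves the intended age and exceeds the 10-day minimum recovery. Undissociated wells of each line will also be mapped on day 45.

Before fitting, corrected sheets must show 1:1 capture and unbroken wavefronts at 60 and 100 bpm. Each line's velocity and maximum capture rate will be compared with its undissociated wells. Block seen only after replating will be treated as a possible preparation artefact.

Because the age limit rests on limited evidence, we will first replate each line on days 14, 18 and 24 and map them all on day 45.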